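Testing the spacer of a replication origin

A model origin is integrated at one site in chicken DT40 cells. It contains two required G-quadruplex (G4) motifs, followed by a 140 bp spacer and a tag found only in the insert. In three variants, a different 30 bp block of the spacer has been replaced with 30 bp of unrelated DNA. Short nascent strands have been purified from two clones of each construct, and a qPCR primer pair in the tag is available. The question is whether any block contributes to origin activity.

Use the tag primer pair for all four constructs.

A shared pair becomes misleading when an edit changes the distance between the motifs and the amplicon. Nascent strand abundance forms a peak near an origin, so a deletion that draws the amplicon inwards can raise the signal without strengthening the origin. A move of under 200 bp can make roughly a twofold difference, although the evidence for that size is limited. Such constructs need amplicons placed at a matched distance, even if the primers differ.

Here, each variant loses 30 bp and gains 30 bp. The tag stays exactly as far from the motifs as it is in the parent, and the ordinary procedure applies.

1. Confirm that the pair gives a single product in each line and none in cells lacking the insert.
2. Prepare standard curves from each line's genomic DNA for the tag, a strong endogenous origin and a background site about 5 kb from the insert.
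3. Measure all three targets in each nascent strand preparation, and read their quantities from the curves.
4. Divide the tag quantity by the endogenous origin quantity from the same preparation. Quantities expressed as genome equivalents of the same line already account for copy number.
5. Normalise the background site in the same way, and check that the parent stands clearly above it.
6. Divide each variant's normalised value by the parental mean, showing the two clones separately.

A reduction in both clones supports a contribution from the replaced block. As with any origin, a single amplicon cannot distinguish less initiation from initiation that has moved or spread. Before calling a variant inactive, measure a few neighbouring positions. Replication timing offers a further, imperfect check. For the planned comparison, however, the tag pair already samples the same position in every construct.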